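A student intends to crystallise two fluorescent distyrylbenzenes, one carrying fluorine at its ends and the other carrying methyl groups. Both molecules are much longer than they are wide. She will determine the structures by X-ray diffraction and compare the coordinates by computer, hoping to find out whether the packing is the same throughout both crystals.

**How could an apparently perfect match mislead her?**

Mercury's standard 15 molecules may all occupy one double layer, while XPac's 3-D similarity may involve only every second molecule.

**What should she run?**

She should use both, setting Mercury to 20 molecules, or 30 if needed to get past a double layer. That is practical for chalcones, though these sizes aren't proven sufficient for her compounds.

**What decides the answer?**

She must look at the matches. When XPac's 3-D match leaves nothing out and a full overlay coincides beyond a double layer, she should report isostructurality.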